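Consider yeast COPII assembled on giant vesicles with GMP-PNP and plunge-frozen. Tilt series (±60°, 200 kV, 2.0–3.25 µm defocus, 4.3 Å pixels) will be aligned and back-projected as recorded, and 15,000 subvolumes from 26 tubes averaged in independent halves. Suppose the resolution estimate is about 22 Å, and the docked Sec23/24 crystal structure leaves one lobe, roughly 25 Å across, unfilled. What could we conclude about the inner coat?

Back-projecting the images as recorded leaves the contrast transfer function uncorrected. Its first zero lies at a spacing of roughly the square root of wavelength times defocus. At 200 kV the wavelength is 0.025 Å, placing that zero near 22 Å for 2.0 µm defocus and 29 Å for 3.25 µm. Between those spacings, some tilt series contribute reversed contrast, so detail is cancelled or inverted. Both halves share this error and can agree to 22 Å without being faithful to that resolution.

Coarser features, including the lattice and the general placement of Sec23/24, should survive. A 25 Å lobe, however, depends on the affected range. It could be part of Sar1 or Sec31, but it could also be a fringe or displaced density. We should estimate defocus, correct the tilt images, reconstruct again and dock Sar1 along with Sec23/24 to see whether unexplained density persists.

For now, we can describe the inner coat's overall arrangement, but cannot assign the lobe to an additional protein or a conformational change.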